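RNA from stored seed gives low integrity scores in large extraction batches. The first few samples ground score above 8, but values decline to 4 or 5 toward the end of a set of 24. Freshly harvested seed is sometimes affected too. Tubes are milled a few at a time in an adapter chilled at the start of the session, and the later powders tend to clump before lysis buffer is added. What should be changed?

Keep the powder frozen until it meets lysis buffer. The decline with grinding order and the clumping both suggest that the adapter is warming, letting samples thaw and RNases act.

1. Rechill the adapter and tubes in liquid nitrogen before every run, if they are rated for it. Alternating two adapters saves time.
2. Mill in bursts of about 30 seconds at 25 to 30 Hz, rechilling between bursts, and return the tubes straight to nitrogen or dry ice.
3. Take out one tube at a time, add buffer containing fresh reducing agent, and vortex immediately, because the inside of a clump stays unprotected. Keep to about 30 to 50 mg per mL.
4. Work in sets of six to eight, with stored and fresh seed randomized so that order cannot mimic a storage effect.

Check the fix by putting the same seed lot first, middle and last in a session. The powders should stay loose and score within about half a unit. If the last still drops, look at how long lysates wait, and take each set through the first separation before milling more. If only stored lots remain low regardless of position, their RNA has probably aged in the seed. Samples that scored 4 or 5 through thawing need extracting again from unground seed.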